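Why would enzyme-coated particles lose activity while the enzyme remains healthy? If it is held to zeolite by a peptide and only lightly crosslinked, a releasing solution can strip it off. The missing activity is in the liquid.

Now consider measuring how an ionic liquid wets a thin carbon film. A large dose can lift the film, so you end up measuring droplets on the support. Both measurements assume an attachment that the liquid has undone.

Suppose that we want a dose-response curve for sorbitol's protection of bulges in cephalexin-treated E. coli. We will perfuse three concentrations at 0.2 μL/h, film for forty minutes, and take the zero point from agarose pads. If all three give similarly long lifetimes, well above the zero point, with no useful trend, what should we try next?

You might try lower concentrations. But look at what all three share: liquid moving past a weakly held object, which may come free and behave differently. Our bulge is the enzyme or the carbon, although here the disturbance is flow. A freed bulge stops enlarging, and enlargement is what bursts it. So perfusion can lengthen lifetimes, probably partly through detachment, and the apparent plateau may owe little to sorbitol.

We cannot crosslink a living bulge and expect it to grow normally. Instead, measure the zero point under perfusion, with the same device, rate, drug and switch. Then revisit the movies and score detachment as a separate outcome at each concentration. Show lifetimes with and without those bulges, since simply discarding them also biases the curve. If attached bulges in the control still outlast those on pads, repeat with flow reduced or stopped.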